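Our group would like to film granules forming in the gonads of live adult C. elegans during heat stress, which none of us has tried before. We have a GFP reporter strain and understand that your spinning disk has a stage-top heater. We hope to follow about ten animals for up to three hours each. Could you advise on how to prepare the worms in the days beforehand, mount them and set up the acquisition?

This should be feasible, but book a pilot session first, since keeping worms healthy for three hours is the hardest part.

1. Keep the strain well fed at 20°C for at least two generations. Germline reporters are often grown at 24 to 25°C to limit silencing, but that can largely prevent big granules from forming in the gonad core, even when oocytes still respond. If yours silences at 20°C, use a knock-in such as endogenously tagged TIAR-1. Pick about 40 L4s the day before, and bring spare adults on food.
2. Mount three to five worms close together on a 10% agarose pad with 0.1 µm polystyrene beads. If they move too much, add 1 to 2 mM levamisole. Avoid azide, which can itself induce granules. Seal with VALAP to limit drying, leaving an air space around the pad.
3. Calibrate with a fine thermocouple in a dummy slide, aiming initially for 31 to 32°C, and up to 34°C if needed. An immersion objective draws heat away, so use an objective heater too, or an air lens.
4. Record a baseline before heating. At 40x or 60x, start with 10 to 15 planes 1 µm apart every two minutes, using 100 ms exposures and low 488 nm power. Use focus stabilisation, because warming causes drift.
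5. Film unheated worms identically, since mounting and light can also induce granules.

Spread your ten animals over about three sessions, which also gives you replicates. If controls form granules or deteriorate, reduce the light and shorten the movies, covering later times with worms heated on plates.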